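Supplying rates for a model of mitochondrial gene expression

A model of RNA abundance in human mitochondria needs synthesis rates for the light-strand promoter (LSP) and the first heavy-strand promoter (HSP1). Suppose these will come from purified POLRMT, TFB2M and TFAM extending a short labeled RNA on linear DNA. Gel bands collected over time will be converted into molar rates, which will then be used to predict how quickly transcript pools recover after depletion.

Any inefficiency in priming is liable to enter the model as slow synthesis and emerge as slow recovery. The appropriate primer is the RNA trinucleotide corresponding to +1 through +3, carrying a labeled 5′ phosphate.

This choice runs against intuition, because the LSP transcript opens with one base repeated three times. Slippage, however, afflicts the dinucleotide, which can also take up the +4 nucleotide too early and become a dead end. A trimer spanning +2 through +4 appears to fix the register but is a poor primer. The homopolymeric trimer gives specific extension and full-length RNA.

These distinctions are qualitative and rest on LSP, although the same trimer works at HSP1. No established factor can correct data obtained with a poor primer, so verify run-off length at each promoter and measure afresh.

Raise the primer concentration until yield levels off, keeping it in excess over product. Sample in the linear phase, usually 5–15 minutes. Multiply total primer concentration by the run-off band's share of all lane counts, including unused primer, then divide by template concentration and time. The resulting rate describes primed RNA only.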